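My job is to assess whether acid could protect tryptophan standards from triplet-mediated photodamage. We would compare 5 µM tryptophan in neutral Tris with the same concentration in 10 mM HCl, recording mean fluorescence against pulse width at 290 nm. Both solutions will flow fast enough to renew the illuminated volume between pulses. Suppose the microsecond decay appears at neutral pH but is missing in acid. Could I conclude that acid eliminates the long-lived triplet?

Accumulated bleaching is the obvious objection, but the flow gives every pulse fresh molecules.

What bothers me more is that I would be inferring absence from a net signal. A flat trace can mean that nothing happens, or that light drives a darkening and a brightening at similar speeds. Any treatment that brings a second light-sensitive equilibrium into play can therefore seem to abolish the process being watched.

Acidifying brings tryptophan close to its carboxyl pKa of about 2.5. Excitation probably lowers that value, gradually converting weakly emitting cations into brighter zwitterions. Whatever the mechanism, unbuffered acidic tryptophan brightens across roughly 0.5–10 µs, enough to cancel or outweigh a triplet decay at 1–3 µs. A missing decay would thus be compatible with plenty of triplet, and I might recommend a protection that doesn't exist.

I can draw no such conclusion until that brightening is suppressed. Both samples should contain 40 mM HEPES (0.477 g per 50 mL), with the pH set before making up to volume. It works even at pH 2, evidently by hurrying proton exchange out of the triplet's time window. I'll step the acidic sample from 0 to 40 mM at the highest irradiance and check that its curve stops changing, then add a deoxygenated sample to enlarge any triplet signal. Only if the decay is still missing there will I argue that acid suppresses the long-lived triplet.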